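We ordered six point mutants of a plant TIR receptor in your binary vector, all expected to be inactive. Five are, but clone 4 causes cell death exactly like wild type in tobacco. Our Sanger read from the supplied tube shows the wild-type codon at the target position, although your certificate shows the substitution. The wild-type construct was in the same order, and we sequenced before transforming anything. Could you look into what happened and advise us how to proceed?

We're sorry about clone 4. Your read and the cell death result both suggest that the tube contains wild-type plasmid, and since you sequenced before transformation, the problem most likely arose on our side. The leading possibility is a labeling or dispensing error involving the wild-type construct in your order. Alternatively, a mixed clone may have been expanded after verification, or the certificate may have been matched to the wrong preparation.

We will check the original trace and handling records, resequence any retained material, and tell you what we find. If the discrepancy is confirmed, we will replace clone 4 at no charge, prepared from a single colony and with whole-plasmid sequencing of the actual batch we ship.

In the meantime, we suggest the following:

- Send us the order number, a photo of the tube label and your raw .ab1 file, and keep the original tube.
- Set aside clone 4 and any Agrobacterium stocks made from it. Its result tells you nothing yet about the intended mutation.
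- Sequence the target position in the supplied wild-type tube. If it carries the clone 4 substitution, the two were swapped and you already have your mutant. If that tube supplied your positive control, a swap would also mean that the mutant is active.
- Look for a smaller mutant peak beneath the wild-type peak in your trace. If there is one, transform E. coli and sequence eight to twelve colonies, which may recover the mutant sooner than a replacement could arrive. A clean wild-type trace makes this unlikely to be worthwhile.
- Confirm the other five mutants by sequencing, since inactive clones could be swapped without changing your results.

When you have the correct clone, make a fresh Agrobacterium stock and test it beside verified wild type and empty vector on the same leaves. If it is inactive, check by immunoblot that the protein accumulates before attributing that to lost signaling.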